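A hasty reader, seeing little RNA from a newly found polymerase, would call it a poor enzyme. Yet such screens usually borrow the mildly alkaline buffer of the standard T7 enzyme, and some newcomers work best in mild acid. A borrowed condition measures how well each candidate tolerates it, as well as what each can do.

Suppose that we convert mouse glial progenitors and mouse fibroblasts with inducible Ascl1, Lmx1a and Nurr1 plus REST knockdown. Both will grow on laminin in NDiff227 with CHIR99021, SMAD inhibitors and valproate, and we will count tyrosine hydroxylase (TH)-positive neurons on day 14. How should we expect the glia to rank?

Here too, unlike candidates share one recipe, which will handicap whichever it suits less. The cells correspond to the enzymes and the medium to the buffer. We should suspect that the glia will rank too low, and might be wrongly abandoned.

That direction comes from experience with human cells. Human glial progenitors give roughly twelve times the TH efficiency in B27/Neurobasal without these additives, whereas adult fibroblasts benefit from CHIR99021. Mouse cells need checking, and a medium has more than one dial to turn. Cross both bases with the full cocktail, the cocktail without CHIR99021, and no cocktail, keeping growth factors and 2 µg/mL doxycycline throughout. Include N2-supplemented DMEM/F12:Neurobasal for the fibroblasts, then rank each cell type in its best medium.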